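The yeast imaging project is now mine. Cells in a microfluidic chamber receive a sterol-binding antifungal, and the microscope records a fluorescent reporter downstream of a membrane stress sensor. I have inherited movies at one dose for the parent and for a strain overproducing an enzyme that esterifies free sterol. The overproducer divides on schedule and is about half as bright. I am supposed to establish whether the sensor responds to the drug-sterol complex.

I can't conclude anything from the dimming yet. Overproducing a target-consuming enzyme can cost half the signal for unrelated reasons, and normal division doesn't exclude that. A catalytically dead version wouldn't settle it either, since catalysis itself could disturb the pathway.

What does the hypothesis predict? At low occupancy, complex is roughly [drug][target]/Kd, where Kd is the dissociation constant. More free sterol should mean that less drug gives the same response. So I need a shift along the dose axis that other kinds of drug don't show.

First, I'll try accumulating free sterol by deleting the main enzyme consuming it, using a pathway model, if available, to spare neighboring intermediates. That may be cleaner than depletion.

Second, I'll image a subinhibitory dose series, reaching the plateau if possible. A time course will locate an early steady state for fluorescence per cell. Drug-free chambers will show whether the sterol change signals by itself.

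Third, I'll compare raw plateaus, rescale each strain between its own minimum and maximum, and fit y = 100/(1 + (EC50/dose)^h). EC50 is the half-maximal dose and h is the slope. An extra sum-of-squares F test will compare one shared EC50 with separate values.

Fourth, and most important, I'll repeat this with a drug that activates the sensor through another target, and with a related sensor.

Finally, I'll complement the deletion and, if the sensor controls its own production, retest with an independent promoter.

A shifted curve of the same shape, with unaffected controls, would support sterol dependence without proving binding. A lower plateau, overlapping scaled curves and equally dim controls would mean a general effect.

The approach rests on one bacterium, and other labs report mixed outcomes. Yeast may also buffer its sterol, so I'll measure whether the free pool really moves.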